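When a light-activated RNA editor works in darkness, it is tempting to blame its guide RNA. But light controls only the enzyme's delivery to the target. The enzyme itself stays active and, when hyperactive and plentiful, edits with no guide at all. An incomplete shutdown can thus make the wrong component look responsible.

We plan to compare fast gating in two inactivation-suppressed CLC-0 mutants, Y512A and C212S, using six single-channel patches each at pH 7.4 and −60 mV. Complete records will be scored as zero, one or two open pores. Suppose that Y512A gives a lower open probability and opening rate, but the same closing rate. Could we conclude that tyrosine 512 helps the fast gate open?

That inference treats a suppressed process as absent, so any remnant will be attributed to something else. The mutation is our darkness, the slow inactivation gate is our still-active enzyme, and the fast gate takes the blame as the guide did. Slow closures add shut time, lowering apparent open probability and opening rate while barely touching closing rate. They could produce the entire pattern.

The conclusion would therefore be premature. In these conditions Y512A closes its slow gate frequently, sometimes for under 200 ms, which is brief enough to hide among fast closures. C212S has essentially no closures beyond 100 ms. Fit the fast zero-current time constant for each mutant, discard closures exceeding five times that value (about 50 ms) with their entries and exits, and recalculate. Before interpreting a difference, check that it survives cutoffs from four to ten time constants.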